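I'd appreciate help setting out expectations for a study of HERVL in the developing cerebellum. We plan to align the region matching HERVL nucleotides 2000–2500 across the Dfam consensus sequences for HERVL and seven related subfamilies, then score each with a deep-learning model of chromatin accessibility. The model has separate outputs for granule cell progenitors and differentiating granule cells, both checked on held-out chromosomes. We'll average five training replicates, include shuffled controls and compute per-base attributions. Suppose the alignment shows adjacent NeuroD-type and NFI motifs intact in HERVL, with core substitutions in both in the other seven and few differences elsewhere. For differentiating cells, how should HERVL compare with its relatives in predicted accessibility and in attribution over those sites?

Let's put the sizes side by side. We have about 500 bases, roughly the size of an accessible element, and the two motifs occupy perhaps 20–30 of them. That is only about 5% of the sequence, but accessibility models concentrate their weight on such sites, and one core substitution can sharply reduce binding. NeuroD and NFI factors are both central to granule cell differentiation, so we expect this output to have learned them. With few differences elsewhere, little competes with the loss of both sites.

Could the score saturate and hide the contrast? The shared backbone would have to drive all eight sequences to the ceiling, or be so unfavourable that all eight stay at the floor. We have no reason to expect a backbone that active, and an adjacent pair of sites for the cell's major factors is well placed to lift a sequence off the floor. Compression may affect the size of the gap, but it is unlikely to erase it.

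We might also wonder whether the motif differences are errors in the consensus sequences. Old copies may each differ from their ancestor by roughly 10–20%, but a consensus of dozens or hundreds averages out most independent mutations, with CpG sites the main weakness. Errors would have to line up at both motifs to create this pattern, which is unlikely. In any case, the model scores the sequence we give it, so this would only affect later claims about real copies.

We should therefore expect HERVL to have clearly the highest predicted accessibility in differentiating granule cells, with the seven relatives lower and probably nearer the shuffled controls. HERVL should show strong positive attribution over both motif cores across the training replicates, while the matching positions in its relatives should be near zero or negative. This would indicate regulatory potential in the HERVL sequence, with the accessibility of individual copies still depending on their mutations and surroundings.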